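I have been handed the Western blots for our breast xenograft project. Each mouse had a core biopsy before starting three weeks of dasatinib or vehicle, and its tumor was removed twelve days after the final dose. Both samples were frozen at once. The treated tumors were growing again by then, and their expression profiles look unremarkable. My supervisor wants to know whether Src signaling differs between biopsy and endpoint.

My instinct says twelve days is ample for recovery, but that only follows for plasma drug levels. After prolonged dasatinib, target phosphorylation can stay down for one to three weeks, even with regrowth and no shared RNA response. I should blot these samples, expecting a drop.

I will measure phospho/total ratios for the Src family activation site, CDCP1 and EphA2, divide endpoint by biopsy for each mouse, and compare with vehicle. The duration is poorly documented, so my blots must settle it here. A drop would not prove growth depends on Src.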